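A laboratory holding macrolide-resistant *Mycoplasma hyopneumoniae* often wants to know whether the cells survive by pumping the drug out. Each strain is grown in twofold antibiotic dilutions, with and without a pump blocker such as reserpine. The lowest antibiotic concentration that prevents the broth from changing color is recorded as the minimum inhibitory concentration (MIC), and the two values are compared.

These readings arise from acid made by growing cells, so anything that slows growth can imitate restored susceptibility. Reserpine at 20 µg/mL, though used in other mycoplasmas, itself inhibits this species. Start at 5 µg/mL, which can spare growth yet lower some macrolide MICs several hundredfold. Evidence for that dose is narrow, so confirm that antibiotic-free cultures with reserpine match solvent controls in color timing and daily colony counts over 96 hours. Go lower if they lag. Then divide the MIC without reserpine by the MIC with it. A reproducible ratio of at least four suggests efflux.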